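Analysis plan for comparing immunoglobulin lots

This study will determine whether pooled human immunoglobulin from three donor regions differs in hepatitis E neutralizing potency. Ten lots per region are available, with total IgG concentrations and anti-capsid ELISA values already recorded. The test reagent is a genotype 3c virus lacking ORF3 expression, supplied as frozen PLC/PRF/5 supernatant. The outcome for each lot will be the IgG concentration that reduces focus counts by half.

Only measurements made with detergent-stripped virus will enter the comparison. Absence of ORF3 does not make this reagent naked, because PLC/PRF/5 cells still release it within a membrane. Without stripping, strong and weak lots could look equally inactive.

Clarified stock will receive sodium deoxycholate to 1% for 2 hours at 37°C and will then be retained on a 50 kDa polyethersulfone ultrafilter (about 3,300 × g for 10 minutes). Infectivity will be measured afterward.

Because the evidence is limited to one strain and a few animal sera, three checks will precede testing. Processed virus-free medium must be nontoxic. Viral RNA must band at a higher density in iodixanol than that of mock-treated stock, with a shift from about 1.17 to 1.24 g/mL expected. Finally, with both preparations tested side by side, positive human serum must neutralize stripped virus in a dose-dependent way while negative serum does not.

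Each lot will be diluted fourfold against a piloted dose near 100 focus-forming units. Log-transformed 50% endpoints will be compared between regions by analysis of variance. Conclusions will concern anti-capsid potency and will not extend to clinical protection.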